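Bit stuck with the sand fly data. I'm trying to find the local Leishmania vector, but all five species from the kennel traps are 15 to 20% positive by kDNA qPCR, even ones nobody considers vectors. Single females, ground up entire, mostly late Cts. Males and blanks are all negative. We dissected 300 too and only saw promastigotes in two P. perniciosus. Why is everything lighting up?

Most likely you're detecting parasite DNA from meals on infected dogs. Any species can swallow Leishmania, and with thousands of kDNA minicircles per parasite, even remnants give a late Ct in a whole fly. Negative males and blanks argue against contamination. Your dissections point to P. perniciosus, a proven L. infantum vector, and two in 300 is an ordinary infection rate.

The quickest check is to convert your Cts to parasites per fly, using cultured promastigotes spiked into male homogenate, and compare by species and any recorded feeding status. I'd expect traces across all five, with loads in the thousands mainly in P. perniciosus. Vertebrate cytochrome b PCR on the same extracts can reveal recent feeding, though it misses older meals. Also sequence ITS1 from the stronger positives, particularly any Sergentomyia, because some kDNA assays pick up the lizard parasite L. tarentolae.

Next time, sort females into unfed, engorged and gravid, and concentrate on parous or gravid flies with no blood left. Look for metacyclic promastigotes and colonisation of the stomodeal valve, then type the parasites from that same gut. If you kept the two positive guts or slides, type those now. Where dissection isn't practical, test head and thorax separately from abdomen, since a heavy anterior load is much better evidence of a transmissible infection.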